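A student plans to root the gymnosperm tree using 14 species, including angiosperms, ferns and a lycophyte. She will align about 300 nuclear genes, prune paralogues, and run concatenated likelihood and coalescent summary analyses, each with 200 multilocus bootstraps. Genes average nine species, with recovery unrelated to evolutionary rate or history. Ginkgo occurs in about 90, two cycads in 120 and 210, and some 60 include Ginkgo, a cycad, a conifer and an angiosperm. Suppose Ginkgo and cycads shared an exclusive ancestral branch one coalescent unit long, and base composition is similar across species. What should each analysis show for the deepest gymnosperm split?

Let's start with what these methods were built for: orthologous genes sampled across most species, evolving under a reasonably uniform substitution process. They tolerate gaps provided that absence is unrelated to a gene's history and enough genes span the branch in question. Here recovery is unbiased, composition is similar and paralogues are pruned.

We might still worry that Ginkgo, present in only 30% of genes, will be misplaced through missing data. That would require either biased recovery or very little overlap, and we have about 60 genes containing the decisive quartet. With a branch of one coalescent unit, the chance that a gene tree matches it is 1 − (2/3)e⁻¹, or about 75%. We therefore expect roughly 45 genes joining Ginkgo with cycads and seven or eight for each alternative. Genes lacking Ginkgo say little about its position, but they do not vote against it.

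Could lineage sorting mislead concatenation? That needs much shorter branches, typically in succession. Errors in estimating such ancient gene trees will narrow our margin, but they would have to erase most of the signal or consistently favour one alternative, and nothing here suggests either.

So we expect both analyses to show Ginkgo plus cycads as sister to the remaining gymnosperms, meaning conifers and any gnetophytes sampled. Concatenated support should be high, probably near 100%. Coalescent support should also be strong, though perhaps somewhat lower because bootstrapping adds gene tree noise. Her plan can go ahead as it stands.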